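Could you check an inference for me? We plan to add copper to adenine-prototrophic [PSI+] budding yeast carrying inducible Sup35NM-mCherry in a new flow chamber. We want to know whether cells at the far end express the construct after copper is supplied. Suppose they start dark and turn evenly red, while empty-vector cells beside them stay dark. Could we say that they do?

Autofluorescence is the first objection you'll hear, but the dark empty-vector cells would answer it.

You are also relying on a label that can outlive the protein bearing it, and such labels tell you what was made more reliably than what remains. That matters when people read diffuse Sup35NM-mCherry as [psi-]. Known [PSI+] cells usually look the same, probably because clipped, soluble pieces still fluoresce, so prion scoring requires GFP or TagRFP-T and a working positive control.

Your question, though, is only whether the construct was expressed. Any red fragment had to be translated from it first, so whole and cleaved molecules give the same answer. Keep your plasmid, run the chamber as planned, and count the newly red cells as expressing.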